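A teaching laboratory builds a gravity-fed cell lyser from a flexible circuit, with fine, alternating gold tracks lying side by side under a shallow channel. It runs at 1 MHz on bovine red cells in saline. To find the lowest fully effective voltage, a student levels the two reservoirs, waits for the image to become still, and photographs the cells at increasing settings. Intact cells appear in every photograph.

Question 1: What should the student change first?

Answer: She should raise the supply reservoir and test with cells continuously crossing the tracks.

Question 2: Why did the photographed cells survive?

Answer: Negative dielectrophoresis parked them over the track centres, where the field is weak. Flow carries cells through the damaging edge fields.

Question 3: How should she find the minimum?

Answer: She should start high and reduce the voltage between brief runs, comparing outlet with inlet after several transit times. The minimum is the lowest setting at which cells enter without exiting or accumulating. Each flow speed needs its own measurement.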